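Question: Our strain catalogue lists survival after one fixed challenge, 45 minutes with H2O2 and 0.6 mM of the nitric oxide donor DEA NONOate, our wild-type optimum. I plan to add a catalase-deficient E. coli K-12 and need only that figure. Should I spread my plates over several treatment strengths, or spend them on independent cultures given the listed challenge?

Best answer: You are carrying a dose into a strain that lacks the target it was chosen for. When an agent has opposing effects, those that remain can then cancel. In a catalase mutant, nitric oxide promotes peroxide killing by blocking respiration, but at 0.6 mM donor it also protects, possibly by binding iron. Someone hunting for a second target could wrongly decide that there is none.

That mistake requires an inference from survival to mechanism, and your catalogue makes none. It reports how many cells survive a specified mixture. Protection may well occur in your tubes, but it is part of the quantity you want, and survival at another dose couldn't go in that column.

Take your second option. Keep the donor at 0.6 mM, treat independent cultures for 45 minutes, and report the surviving fraction with its spread.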